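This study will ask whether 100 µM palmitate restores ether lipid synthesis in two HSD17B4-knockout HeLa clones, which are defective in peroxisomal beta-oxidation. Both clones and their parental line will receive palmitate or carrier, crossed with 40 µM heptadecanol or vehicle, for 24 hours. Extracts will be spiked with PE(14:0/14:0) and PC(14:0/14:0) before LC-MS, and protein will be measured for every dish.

**Outcomes.** The primary outcome will be net labeling of PE(O-39:7). PC(O-37:4) will be secondary, and the classes will never be pooled. Palmitate is expected to return mutant ether PE almost to normal, leave mutant ether PC unaltered and substantially reduce parental ether PC. A PC outcome would thus overlook rescue, while pooling would compress the fold recovery and depress the parental benchmark.

**Calculation.** Marker-to-class-standard area ratios will be multiplied by standard amount and divided by mg protein. Matched heptadecanol-free values will be deducted, and results given in arbitrary units.

**Comparisons.** Rescue will be defined as an increase in a clone's own PE outcome with palmitate. Its completeness will be assessed against parental cells both with and without supplement.

**Verification.** A pilot time course will confirm that both markers are abundant and accumulate. Additional labeled ether PE species must track the primary outcome. Falling ether PC alongside rising palmitoyl diacyl PC will first be treated as a possible compositional shift. Because prior support is slim, both classes will be examined in each clone.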